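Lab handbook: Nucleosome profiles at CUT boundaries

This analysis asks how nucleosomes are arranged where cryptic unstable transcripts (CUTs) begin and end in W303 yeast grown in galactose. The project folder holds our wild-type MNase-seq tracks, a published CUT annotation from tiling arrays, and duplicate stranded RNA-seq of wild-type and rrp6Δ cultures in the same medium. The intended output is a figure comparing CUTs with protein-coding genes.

1. Express RNA coverage per ten million mapped reads and average the duplicates, so that sequencing depth does not mimic accumulation.

2. Retest every annotated CUT by computing (rrp6Δ + 1)/(wild type + 1) per nucleotide. Confirm those with a sustained rise of roughly twofold or more. This is the essential step, because an array annotation can include transcripts that lack the defining response.

3. Inspect coverage of the failures. Well-covered, unresponsive entries are doubtful CUTs. Faint ones remain undecided because a response is easily missed.

4. Plot all, confirmed and unconfirmed entries separately over unscaled 500 bp windows at both ends, beside coding genes and stable noncoding RNAs. Stable transcripts have 3′ nucleosome depletion, so a misfiled minority could lend that feature to a pooled curve.

5. Describe CUTs from the confirmed curve, and vary the cutoff to ensure the description holds. If a 3′ dip remains, examine neighbouring genes and MNase bias, since either can produce one.

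6. Report flatness as "no well-defined 3′ depleted region", because imprecise ends can smear real depletion.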